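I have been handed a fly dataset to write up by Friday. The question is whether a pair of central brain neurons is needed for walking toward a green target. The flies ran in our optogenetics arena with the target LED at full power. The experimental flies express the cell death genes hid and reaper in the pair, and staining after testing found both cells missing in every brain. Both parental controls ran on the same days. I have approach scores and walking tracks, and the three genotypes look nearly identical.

A flat result with an LED at maximum makes me pause. When light drives an opsin, its intensity sets how the neuron is perturbed, and behavior need not follow in proportion. Silencing can show an effect in dim light that is lost in bright light, and activation can even switch sign. Nobody knows how common that is, but with such data I would want something like 1, 5, 20 and 100 percent power, with controls at each, before trusting a null.

Here, though, the neurons were killed genetically. The LED is only the thing the flies walk toward. The cells would be equally absent at any brightness, so turning it down would not give me a different strength of manipulation. I can analyze this as an ordinary ablation experiment.

First, I will match the staining records to the behavioral files and confirm that the cells are present in the parental controls.

Second, I will identify the independent unit. Flies tested alone count individually, while flies tested together contribute one score per group.

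Third, I will compare walking speed and time spent moving, since approach scores mean little if a genotype can barely walk.

Fourth, I will calculate the ablated mean minus each parental control mean, allowing for test day, with confidence intervals adjusted for the two comparisons. Before running that calculation, I will settle on the smallest deficit that would matter biologically.

Finally, I will compare the intervals with that margin. If both exclude a meaningful deficit, I will write that the pair is not required for approaching this target under our conditions, noting that permanent ablation leaves time for compensation. If the intervals are too wide, I will call the result imprecise and ask for more flies at the same settings. Either way, I can start on the analysis today.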